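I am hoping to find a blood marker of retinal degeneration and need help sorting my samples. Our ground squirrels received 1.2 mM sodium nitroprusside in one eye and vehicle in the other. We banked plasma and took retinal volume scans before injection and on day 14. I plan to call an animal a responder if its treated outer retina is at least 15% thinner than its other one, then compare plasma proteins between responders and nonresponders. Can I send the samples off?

Sorting them that way could put your most injured squirrels among the nonresponders. Nitroprusside can damage the vehicle eye as well, and an animal that lost 35% on both sides would score zero. Its plasma would then blur the very contrast you need, so rebuild the labels first.

1. Align each eye's day 14 volume with its own preinjection volume. Across several locations, calculate loss as 1 − after/before.
2. Establish how much change occurs without the drug, using separate squirrels injected with vehicle bilaterally. If you have none, add animals matched for age and season, collect their plasma too, and disclose that they were run later.
3. Subtract their mean loss from each eye's loss, and have someone unaware of treatment grade the outer bands for patchy lesions.
4. Classify each squirrel as having damage in neither, one, or both eyes. Only the first group are nonresponders.
5. Relate protein levels to damage across both retinas, since either could contribute to the blood signal.

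How often the second eye is affected is poorly established, so let the scans decide for each animal.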